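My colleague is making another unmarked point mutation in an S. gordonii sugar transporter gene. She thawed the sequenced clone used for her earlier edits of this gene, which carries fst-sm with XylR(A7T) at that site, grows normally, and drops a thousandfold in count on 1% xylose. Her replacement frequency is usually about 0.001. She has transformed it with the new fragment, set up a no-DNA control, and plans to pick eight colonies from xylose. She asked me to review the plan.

Her plan is sound, and she should go ahead.

Trouble with these cassettes arises when performance is borrowed from another species, strain, locus, or repressor allele. XylR(A7S) and XylR(A7T), for instance, look alike in S. mutans, but A7S gives almost no selection in S. gordonii. After such a move, one must confirm the allele and compare variants in the new setting. Here, she is using the very clone whose sequence and xylose response are already known, with the cassette at the same site. Nothing has been moved, so a variant comparison would add nothing.

The remaining work is routine.

1. Plate dilutions of the transformation and the no-DNA control on 1% xylose, and incubate them together under her usual conditions.
2. Compare the plates. Some control colonies are expected, because about one unedited cell in a thousand survives. With replacements arising at a similar frequency, the transformation should give roughly twice the control count.
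3. Size the screen. With replacement frequency f = 0.001 and fold reduction R = 1,000, the correct fraction is p = f/(f + 1/R), or about one half. A 95% chance of a hit needs ln(0.05)/ln(1 − p) colonies, which rounds up to five. Her eight give better than a 99% chance if the frequency is typical.
4. Streak the eight to single colonies and patch them onto plates with and without the cassette's antibiotic. Keep the sensitive isolates.
5. Amplify across the site to confirm that the cassette is gone, and sequence the product to verify the point mutation.
6. Freeze a verified isolate. If it shows a transport phenotype, complement with the wild-type gene to check that a secondary mutation is not responsible.

She can pick her colonies as soon as they are ready.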